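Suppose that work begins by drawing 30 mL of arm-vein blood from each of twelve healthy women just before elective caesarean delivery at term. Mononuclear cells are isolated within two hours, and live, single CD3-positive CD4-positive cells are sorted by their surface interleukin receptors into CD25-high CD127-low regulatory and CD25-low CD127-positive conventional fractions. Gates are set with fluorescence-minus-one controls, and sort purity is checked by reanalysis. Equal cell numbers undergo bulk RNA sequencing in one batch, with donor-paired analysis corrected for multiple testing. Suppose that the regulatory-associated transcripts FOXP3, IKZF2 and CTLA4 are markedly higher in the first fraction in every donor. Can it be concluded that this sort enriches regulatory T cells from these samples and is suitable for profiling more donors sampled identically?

Thirty millilitres of blood should give us tens of millions of mononuclear cells, and with regulatory cells making up several percent of CD4 T cells, we can expect tens of thousands even after sorting losses. That is enough for bulk sequencing. Drawing from the arm before elective surgery avoids labour and placental blood, while processing within two hours limits changes outside the body.

At the sorter, the likeliest unwanted passengers are activated conventional cells, which can raise CD25, lower CD127 and express some FOXP3 and CTLA4. Could they explain the result? They would have to dominate the CD25-high gate in all twelve healthy women, in cells we never stimulated. Activation also accounts poorly for consistently high IKZF2. A few may be present, but that is compatible with enrichment. Monocytes, dead cells and doublets are largely excluded by the gates, and reanalysis checks that the fractions were separated.

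We might also worry that the confirmation is circular. It would be if we relied on IL2RA and IL7R, which encode the receptors used for sorting. FOXP3, IKZF2 and CTLA4 played no part in selection, so they could have failed to differ had the gate captured the wrong cells. Bulk averages cannot tell us what proportion of cells express them or whether those cells suppress, but we are claiming neither purity nor function.

Finally, equal inputs and one sequencing batch leave little room for a technical difference between fractions, and pairing removes baseline differences between women. If either direction were equally likely for a gene, twelve donors would all agree only about once in two thousand tries. Further donors sampled identically would come from the same population, so we are not stretching the finding to another tissue or clinical state.

Yes, we can conclude with high confidence that this sort enriches regulatory T cells from these samples, and we can go ahead with profiling more donors as planned.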